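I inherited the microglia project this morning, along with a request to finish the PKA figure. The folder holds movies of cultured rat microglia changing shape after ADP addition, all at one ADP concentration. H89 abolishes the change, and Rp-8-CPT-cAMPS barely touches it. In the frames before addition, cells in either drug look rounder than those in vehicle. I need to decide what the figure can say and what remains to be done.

Those early frames bother me. If the Rp compound acts on resting cells, why would it stop acting after ADP? It competes with cAMP, whereas H89 competes with ATP. Its IC50 is approximately Ki × (1 + [cAMP]/Ka), with Ki the inhibition constant and Ka the cAMP needed for half activation. A burst of cAMP could make our dose inadequate, and writing "H89 artifact" would then be a false negative.

I would have expected ADP to lower cAMP through Gi-coupled P2Y12. But CXCL12 also uses Gi and promptly raises cAMP in CEM T cells, partly by way of calcium. I can't assume the direction.

So my priority is an ADP dilution series that includes a third and a quarter of the present dose, with antagonist fixed at 200 µM for 30 minutes. I need a dose where vehicle cells still respond unmistakably. Any coated stimulus we add later will get its own series.

I'll compute roundness, 4 × area/(π × major axis²), near five minutes and subtract the matching drug-only value. Otherwise I could mistake resting roundness for a blocked response.

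Next I'll film cAMP and PKA biosensors at ten-second intervals after ADP, repeating after 30 minutes in 20 µM BAPTA-AM to test for calcium dependence. I'll skip forskolin, whose prolonged flood of cAMP would poorly imitate a brief signal.

I also want an inhibitor that cAMP can't displace. Cell-permeant Ht31 detaches type II PKA from its anchors, so I'll give 20 µM for an hour, include the inactive peptide, and use full-strength ADP.

The figure will show both doses. It can say "PKA contributes" if activation comes before movement, the antagonist works at lower ADP, and Ht31 concurs. For now it says "unresolved."

I'm borrowing from mostly pharmacological evidence in one lymphocyte line, so I'll check directly whether PKA breaks through the antagonist at high ADP. If it stays off and the cells still move, I'll chase H89's other targets.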